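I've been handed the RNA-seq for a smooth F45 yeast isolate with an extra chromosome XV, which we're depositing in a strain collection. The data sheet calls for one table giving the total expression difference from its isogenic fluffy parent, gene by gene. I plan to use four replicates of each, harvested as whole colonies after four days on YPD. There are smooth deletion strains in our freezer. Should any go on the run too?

They would earn a place if I had to say how much of the difference comes from being smooth. Then the choice would matter: flo11Δ alters F45 expression much more than the similarly smooth cis3Δ, so flo11Δ alone would overstate that portion, and I'd estimate it from cis3Δ.

But the sheet asks for the total difference. Anything that follows from colony shape belongs in that number along with everything else the chromosome does. I have nothing to apportion, and the isogenic parent is the right baseline.

I'll grow both strains on one batch of plates, extract them together and calculate isolate-over-parent fold changes with uncertainties. Chromosome XV stays out of the normalization so its extra copy doesn't skew the scaling. Since the table is meant to show total change, I'll keep the dosage contribution in the reported values and mark the genes on XV.

The caption will say that these are expression differences between the isolate and its parent. I'm ordering eight libraries and leaving the deletions in the freezer.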